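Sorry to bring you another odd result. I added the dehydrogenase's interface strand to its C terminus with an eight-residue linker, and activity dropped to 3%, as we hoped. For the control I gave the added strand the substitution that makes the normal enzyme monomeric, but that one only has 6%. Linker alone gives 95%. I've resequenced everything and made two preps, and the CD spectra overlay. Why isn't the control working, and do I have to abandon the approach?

You needn't abandon it. Most likely the mutated strand still binds because it is tethered, and a scrambled strand would be a safer control. An eight-residue linker can hold a strand at millimolar effective concentration, so a substitution that separates subunits at micromolar or lower concentrations may not dislodge it. Also, in a symmetric dimer the substitution damages both partners, whereas your mutated strand faces an intact site. In a simple two-state model, 3% and 6% activity mean only a twofold change in the closing equilibrium, although a background of clipped enzyme or residual monomer activity could hide a much larger difference.

The next possibility is that the added strand binds in another register or at another site, where that residue matters little. Less likely, it drives formation of inactive oligomers. CD could miss either, while your linker control and repeat preps make a linker effect or bad batch unlikely.

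I'd proceed in this order:

1. Make stronger controls, starting with a scramble on the same linker. Keep the composition, move the key contact residues out of register and make sure it loses any alternating hydrophobic pattern. You can also replace two or three buried strand residues with charged ones, or put a proline in the middle to disrupt backbone pairing. A scramble that matches unfused enzyme at equal concentration would show that inhibition is sequence specific. Recheck it if you change the enzyme form or buffer, since whatever strengthens subunit binding may also tighten the strand's grip.

2. Meanwhile, run size exclusion, ideally with light scattering, on both fusions, wild type and the monomeric mutant. Monomeric fusions support your intended mechanism. Native-sized ones suggest inhibition elsewhere or strand swapping, and larger species suggest aggregation, for which I'd lower the concentration and trim exposed hydrophobic residues.

3. Assay the monomeric mutant alongside them. If it also gives a few percent, both fusions may simply be at the assay's floor.

4. Put a TEV site in the linker. If tethering explains the result, cleavage and dilution should reactivate the mutant more readily than the original. Allow time for subunits to reassemble, and include an uncut sample because the site changes the linker.

If the scramble inhibits, test a second one, since the first may bind by accident. If that and the proline version also inhibit, try a shorter strand or the other terminus. Keep your present mutant either way, since its weaker grip could make it the better switch.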